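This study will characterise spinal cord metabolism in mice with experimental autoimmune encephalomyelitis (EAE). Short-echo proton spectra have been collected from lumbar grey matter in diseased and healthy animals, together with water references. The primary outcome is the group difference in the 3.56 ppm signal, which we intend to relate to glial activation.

The basis set will contain both glycine and myo-inositol from the outset, simulated for our sequence. Glycine appears to supply most of this peak in lumbar grey matter, so a conventional brain fit that omits it could credit its signal to myo-inositol.

We will accept Cramér-Rao bounds up to about 15%. If myo-inositol fails in most animals, its change will be declared undetermined. An unresolved increase will be described as probably glycine, possibly with some myo-inositol. Any conclusion about gliosis will require astrocyte and microglial staining, because the peak cannot establish it.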